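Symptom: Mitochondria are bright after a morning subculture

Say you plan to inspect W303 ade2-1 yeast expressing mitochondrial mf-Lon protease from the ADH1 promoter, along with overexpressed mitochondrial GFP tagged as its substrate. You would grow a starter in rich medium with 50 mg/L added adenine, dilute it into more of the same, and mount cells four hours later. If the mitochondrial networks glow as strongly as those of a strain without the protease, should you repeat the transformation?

Hold off on transforming, because a correct strain looks exactly like this under those conditions. In W303 ade2-1, visible removal of the tagged GFP waits until adenine is low, and your subculture has plenty.

Regrow the strain beside its protease-free control in minimal medium. Use 0.67% yeast nitrogen base without amino acids, 2% glucose, adenine at 19 mg/L, leucine at 380 mg/L, the other standard amino acids at 76 mg/L each, and para-aminobenzoic acid at 7.6 mg/L. Supply uracil if the strain requires it. Leave the cultures at 30°C and 180 rpm for 16–18 hours, then mount them directly. Skipping the customary morning dilution is essential, since fresh medium restores adenine.

At matched exposures, the majority of cells with a working system will have only a small part of the control's green signal. Expect some fluorescence in the mCherry channel too, from pigment that builds up during adenine starvation.

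If the two strains still match, verify the genotype, protease expression and tag. If the protease strain has dimmed, keep it and carry on.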